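A mass spectrometrist might reasonably assume that hitting peptides harder yields more fragments to measure. For short, doubly charged peptides ending in arginine, one widely used instrument says otherwise. Signal is usually greatest at about half the customary energy, probably because anything more smashes the useful pieces too.

A cement chemist might equally expect finer powder to yield more product. But in premixed magnesium phosphate bone pastes, which set as water seeps in, fine milling can almost eliminate the water-rich mineral struvite. Tighter pores and a rapidly hardened skin probably keep the water out.

The mechanisms are unrelated, but in each case the obvious way of getting more delivers less.

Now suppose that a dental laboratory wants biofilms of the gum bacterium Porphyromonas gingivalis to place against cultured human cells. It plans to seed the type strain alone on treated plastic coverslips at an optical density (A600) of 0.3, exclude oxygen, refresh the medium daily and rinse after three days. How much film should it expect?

Once again, a dial has been turned well up with no trial of the middle. Any forecast that assumes a steady rise will be too hopeful if the peak has already been passed. The dial here is the number of cells added, and the product is whatever survives the rinse. The laboratory may get cloudy wells but scant film, and could then decide that human cells ignore bacteria they have barely met.

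Heavier seeding can in fact reduce or prevent this biofilm. The evidence is one laboratory's experience, and neither the cause nor the point of failure is known. The practical course is to start thirty times lower, at 0.01, which establishes well in 72 hours even when three-quarters of the medium is changed daily. A spare coverslip, gently rinsed and stained with crystal violet, should confirm that the film has held. If the broth is cloudy and the plastic bare, the next attempt should use fewer cells.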